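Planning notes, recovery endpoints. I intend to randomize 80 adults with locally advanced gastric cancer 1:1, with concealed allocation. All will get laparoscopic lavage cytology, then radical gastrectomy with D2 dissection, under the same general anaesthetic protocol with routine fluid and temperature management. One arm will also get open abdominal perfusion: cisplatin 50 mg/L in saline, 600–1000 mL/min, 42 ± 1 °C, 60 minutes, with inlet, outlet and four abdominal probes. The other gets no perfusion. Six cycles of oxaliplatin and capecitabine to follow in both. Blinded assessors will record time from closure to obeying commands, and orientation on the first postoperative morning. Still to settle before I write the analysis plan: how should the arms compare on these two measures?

Let's trace what could reach the brain from the perfused abdomen, starting with heat. The peritoneum is well supplied with blood, so core temperature will rise, roughly to 38 or 39 °C. To cause neurological injury we would need something nearer 41 °C or above, sustained. An open abdomen loses heat, the perfusate is monitored, and the anaesthetist can stop warming and cool the patient. Temperature should already be falling during closure, so overheating is unlikely to affect either endpoint much.

Next we consider the fluid and drug. Saline is close to isotonic, so absorption should not cause the sodium fall that swells the brain, although chloride may rise a little. Some cisplatin is absorbed, but it enters the brain poorly, and its main early problems are nausea and kidney injury. The oxaliplatin and capecitabine come after both measurements.

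Then we have an extra hour or so of anaesthesia. Our clock starts at closure, so that hour only counts through drug accumulation. With titrated modern agents, added to an operation already lasting several hours, we would expect roughly a few extra minutes, which is small against the variation between patients.

So we should expect broadly similar recovery: both arms obeying commands within roughly 10 to 30 minutes, perhaps slightly later after perfusion, and most patients in both oriented the next morning. We should report the time difference and the difference in proportion oriented with confidence intervals, recording anaesthetic duration and core temperature to aid interpretation. Forty per arm cannot exclude a small difference in disorientation.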